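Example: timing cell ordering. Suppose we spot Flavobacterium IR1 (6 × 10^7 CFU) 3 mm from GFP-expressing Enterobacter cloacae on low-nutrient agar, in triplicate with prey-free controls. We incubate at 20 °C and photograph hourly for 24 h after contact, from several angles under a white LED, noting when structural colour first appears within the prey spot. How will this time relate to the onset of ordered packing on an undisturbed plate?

The time at which colour first appears should closely track the onset of ordered packing on an undisturbed plate. It will run slightly late, by up to the one-hour interval between photographs plus the time an ordered patch needs to become large enough to see.

The two are linked because the colour comes directly from the packing. When IR1 cells line up side by side with regular spacing, light scattered from them interferes constructively at particular wavelengths and angles. No pigment has to be made and no reporter has to mature, so a sufficiently large ordered patch reflects colour as soon as it exists. Photographing from several angles reduces the chance of missing a patch that reflects in only a narrow direction.

Could the viewing light itself change the timing? It would have to warm or dry the agar, damage the cells, or trigger a response strong enough to shift packing by about an hour. If each set of photographs takes roughly a minute, the plate is lit for under 2% of the experiment. An ordinary white LED at imaging brightness delivers little heat and essentially no ultraviolet in that time. The packing arises from gliding and contact between cells and does not require illumination, so there is little reason to expect these brief exposures to advance or delay it, or the invasion of the prey spot, by a measurable amount.

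The prey-free controls show how colour develops in IR1 alone under the same imaging schedule, while the triplicates show how much the timing varies between plates. If, for example, colour is absent from the prey spot at 4 h after contact and present at 5 h, then visible ordering developed between those times, and an undisturbed plate would be expected to reach the same state at about the same time.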